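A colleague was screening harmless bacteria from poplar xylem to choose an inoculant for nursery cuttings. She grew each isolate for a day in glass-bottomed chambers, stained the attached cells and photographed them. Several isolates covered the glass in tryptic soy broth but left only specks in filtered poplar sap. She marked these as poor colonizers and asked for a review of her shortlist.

Those rejections are premature. Xylem vessels have cellulose-rich walls, and bacteria in sap may attach poorly to bare glass. A carboxymethyl cellulose (CMC) coating anchored by dopamine can increase coverage severalfold, so she should test it before dropping isolates or extending incubation.

To make it, dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. Activate with one molar equivalent of DMTMM for 15 minutes, add 0.7 equivalents of dopamine hydrochloride, and stir for a day in darkness at room temperature. Dialyze for two days against 1% NaCl and three against water, freeze-dry, and store at −20°C. Check bound dopamine against standards at 280 nm, expecting two or three groups per 100 glucose units.

Redissolve in water at 20 mg/mL and add 20 µL of 1 M NaOH per mL. Cover the glass overnight at 37°C and rinse three times. Confirm coating by Calcofluor White fluorescence or a water contact angle near 15°.

The decisive step is comparing 0, 5, 10 and 20 mg/mL coatings in both sap and broth. Start at OD600 0.1 for 24 hours at 28°C, adjusting for each isolate, and measure growth to recognize starvation. Every combination needs a cell-free blank, since negatively charged CMC may retain crystal violet.

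Remove the cultures, stain with 1% crystal violet for 25 minutes, and wash three times. Image at least ten fields per condition, divide stained area by total area, and repeat with independent cultures. Keep the coating that best separates cultures from blanks. For absorbance, elute in 200 µL of 95% ethanol, read at 590 nm, subtract matched blanks and verify by microscopy.

Support for this approach is limited, and any gain could reflect wettability or dopamine rather than cellulose. Static chambers also omit flow, so she should confirm her choices in cuttings.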